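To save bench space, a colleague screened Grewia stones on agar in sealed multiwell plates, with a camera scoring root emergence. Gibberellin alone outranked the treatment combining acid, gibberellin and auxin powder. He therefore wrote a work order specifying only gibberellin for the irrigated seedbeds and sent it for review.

Test the full combination in the seedbeds before dropping anything. Sealed wells retain hormone, whereas irrigation may leach it before enough enters an unscarified stone, so the ranking could reverse. Evidence is thin, which makes a local check necessary. Sow about 70 stones each as untreated, each single treatment, acid plus gibberellin, and all three. Scarify for a calibrated time, neutralize, wash and dry, then soak, dry and powder. Water normally, wait at least two months, and choose by live seedlings per stone sown.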